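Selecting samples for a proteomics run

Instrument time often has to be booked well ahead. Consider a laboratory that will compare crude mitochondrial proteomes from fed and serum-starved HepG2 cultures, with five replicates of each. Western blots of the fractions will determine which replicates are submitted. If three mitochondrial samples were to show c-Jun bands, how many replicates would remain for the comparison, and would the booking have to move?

Select replicates by histone H3 and VDAC1, leaving c-Jun and Jun-D out of the decision. Both Jun proteins inhabit HepG2 mitochondria as well as nuclei, so excluding samples for those bands can waste sound replicates and weaken the comparison. H3 reveals chromatin carryover because mitochondria do not package their DNA in histones, while VDAC1 identifies the mitochondrial fraction.

Reprobe equally loaded fractions from all ten cultures, requiring strong nuclear H3. Keep the booking and submit every mitochondrial sample that has VDAC1 and lacks H3, including those with c-Jun.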